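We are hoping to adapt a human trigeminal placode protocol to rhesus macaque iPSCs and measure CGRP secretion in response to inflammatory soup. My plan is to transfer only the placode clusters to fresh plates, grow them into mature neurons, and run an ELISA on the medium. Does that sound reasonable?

In human iPSC placode cultures, removing the clusters from the surrounding flat cells makes the neurons largely lose CGRP, whereas replating everything preserves it. For macaque cells, treat that as a risk to test. Divide one differentiation into whole-culture and clusters-only arms, matching dissociation, density, matrix and medium. Stain for CGRP and TUJ1 one to two weeks later, then compare soup-evoked release per neuron at maturity. If both arms fail, check your induction and assay. Keep the surrounding cells unless the clusters-only arm retains both expression and release.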